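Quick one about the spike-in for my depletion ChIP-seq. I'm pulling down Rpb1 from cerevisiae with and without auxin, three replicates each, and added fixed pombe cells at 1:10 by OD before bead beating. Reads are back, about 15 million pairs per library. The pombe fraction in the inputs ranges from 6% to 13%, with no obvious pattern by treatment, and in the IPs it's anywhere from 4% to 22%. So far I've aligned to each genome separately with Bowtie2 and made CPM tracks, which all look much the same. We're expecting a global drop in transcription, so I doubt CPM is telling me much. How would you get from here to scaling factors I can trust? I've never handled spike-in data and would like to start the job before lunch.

Scale by pombe IP reads, corrected with each matched input, since your mixing varied about twofold.

- Realign to one concatenated genome with prefixed chromosome names, so conserved reads aren't counted twice.
- Keep proper pairs with MAPQ of at least 30, exclude mitochondria and rDNA, treat duplicates consistently, and count fragments per species.
- Calculate each factor as (pombe input / cerevisiae input) × (1,000,000 / pombe IP).
- Run bamCoverage on the cerevisiae IP reads with that --scaleFactor, --extendReads and --normalizeUsing None.

Even 4% gives roughly 600,000 pairs, which is plenty. Before trusting the factors, confirm that pombe reads are enriched over transcribed genes, because an antibody against a cerevisiae-only tag would give just background. Scaled replicates should then agree, and a global drop will show as lower totals with auxin.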